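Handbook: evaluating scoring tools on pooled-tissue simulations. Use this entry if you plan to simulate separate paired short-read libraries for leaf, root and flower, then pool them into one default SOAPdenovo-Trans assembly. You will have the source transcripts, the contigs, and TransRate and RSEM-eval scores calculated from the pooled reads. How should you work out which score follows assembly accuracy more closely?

1. Pair contigs with source transcripts by reciprocal best BLAST hit. Calculate nucleotide F = 2 × precision × recall / (precision + recall), which gives a yardstick independent of either tool.
2. Graph each score against F and count the lowest band. Try the TransRate minimum and RSEM-eval values of zero or less as boundaries, checking that they fit the graphs. Expect some accurate contigs inside.
3. Calculate each Spearman correlation twice, once on everything and once without contigs in either tool's band. This is the essential step. In default SOAPdenovo-Trans assemblies of simulated reads, that group can reverse the ranking, which a single overall coefficient conceals.
4. Bootstrap the difference in each analysis, drawing identical rows for both tools, because the scores are paired.
5. Record the boundaries and counts, and always keep the full result beside the trimmed one, since trimming uses the very scores being evaluated.
6. If order and margin persist, report the full result as robust to filtering. If either shifts, publish both and state that the comparison depends on the lowest-scored contigs.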